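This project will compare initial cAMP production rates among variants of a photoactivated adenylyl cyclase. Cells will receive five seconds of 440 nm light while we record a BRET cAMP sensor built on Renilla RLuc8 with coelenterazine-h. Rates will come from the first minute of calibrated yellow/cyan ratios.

The proposed light dims RLuc8 for up to two minutes, in our opinion through the excited substrate acting on the enzyme. It falsely raises an ERK sensor's ratio and could bias our rates too. We will try 490 nm, with 440 nm blocked, checking by cAMP immunoassay whether each variant responds. Cyclase-free cells with sensor and substrate will get identical pulses, with both channels recorded from baseline until three minutes afterward. Any ratio shift means reducing the dose and retesting. We will fit rates only for activating pulses that leave this control level.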